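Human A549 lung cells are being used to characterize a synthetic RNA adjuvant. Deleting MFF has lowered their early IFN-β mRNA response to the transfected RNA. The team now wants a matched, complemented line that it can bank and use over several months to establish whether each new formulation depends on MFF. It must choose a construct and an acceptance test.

Work backward from the readout. IFN-β induction requires MAVS clustering, and clustering is supported by MFF that is unphosphorylated at its AMPK site. Stable expression can drive wild-type protein into the phosphorylated form, which favors fission. It follows that a bank could have abundant MFF and short mitochondria yet respond like the knockout.

A permanent line therefore needs a site that cannot be phosphorylated, and acceptance must include phosphorylation state.

1. Align the human isoform with mouse Mff to find the equivalent of serine 146, and change it to alanine.
2. Select that line alongside wild-type, aspartate-mutant and vector lines.
3. Include transiently expressed wild-type MFF as the reference rescue.
4. Compare phosphorylated-to-total MFF in both wild-type add-backs with parental cells.
5. Require MAVS puncta and IFN-β above the vector control about eight hours after stimulation.

The alanine line largely escapes AMPK, so it is unsuitable for asking how formulations act through energy stress. This reasoning comes from mouse fibroblasts, and steps 4 and 5 test whether it holds in A549 cells.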